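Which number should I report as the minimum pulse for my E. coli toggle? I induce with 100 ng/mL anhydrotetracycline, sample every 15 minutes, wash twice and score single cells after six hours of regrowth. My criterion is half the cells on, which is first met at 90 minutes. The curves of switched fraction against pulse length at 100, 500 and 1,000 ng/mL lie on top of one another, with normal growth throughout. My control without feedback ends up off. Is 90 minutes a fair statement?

Yes, report 90 minutes.

A minimum read from a time course can mislead when it comes from a single customary dose. A concentration chosen for continuous induction may act slowly, so that a stronger pulse would be remembered after a much shorter exposure. In that case the time you measure says as much about the recipe as about the circuit.

Your curves, however, coincide at one, five and ten times the working dose, and the cells remain healthy. Switching speed has already reached its plateau at 100 ng/mL, so there is no reason to expect a gain from more inducer. Your control also argues against carryover or leftover reporter imitating memory.

Read the time course in the ordinary way, taking the first sample that meets your criterion. You could write, "The shortest tested pulse that switched at least half the cells was 90 minutes at 100 ng/mL, scored six hours after washout, and doses up to 1,000 ng/mL did not shorten it." Your sampling places the actual crossing between 75 and 90 minutes.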